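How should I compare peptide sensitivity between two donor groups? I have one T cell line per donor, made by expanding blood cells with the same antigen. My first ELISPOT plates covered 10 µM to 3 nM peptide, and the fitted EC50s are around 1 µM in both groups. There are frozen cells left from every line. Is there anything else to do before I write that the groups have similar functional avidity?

Extend the titration to about 10 pM and compare the lowest concentration at which each line stays above background. Your lines are mixtures of clones, and EC50 mostly describes the majority. Sensitive minorities produce a low-dose tail that a 3 nM floor and a single sigmoid can conceal.

You can see why by adding two simple saturation curves. If a tenth of the response has a 1 nM midpoint and the rest has a 1 µM midpoint, the overall EC50 is still about 0.8 µM. Yet the dose giving 5% of maximum drops roughly fiftyfold.

1. Test the lines at the same stage of expansion, such as the first doubling, and confirm similar frequencies of specific cells.
2. Use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM peptide. Go lower if pilot lines still respond at the bottom.
3. Start near 30,000 cells per well in duplicate, with several no-peptide wells. You need to detect a few percent of the maximum.
4. Define the endpoint beforehand as the lowest dose giving at least twice background, using unsubtracted counts. It is sensible also to require about five excess spots and positive results at the preceding higher doses.
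5. Compare the groups' endpoints by Mann–Whitney test, tying lines that remain positive at the last dose. Inspect the raw curves and give EC50 as a secondary result.
6. Rule out response size as the explanation. With unit slope, twice the response gives about half the endpoint at unchanged avidity. Backgrounds should be comparable, and the tail should survive dividing each curve by its top response.
7. Repeat some titrations. If possible, also dilute peptide–MHC tetramer to find the lowest concentration staining twice as many cells as a control tetramer.

The evidence for this readout is limited, and your antigen may show no tail. If the extended curves overlap or shift in parallel, EC50 is an adequate summary.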